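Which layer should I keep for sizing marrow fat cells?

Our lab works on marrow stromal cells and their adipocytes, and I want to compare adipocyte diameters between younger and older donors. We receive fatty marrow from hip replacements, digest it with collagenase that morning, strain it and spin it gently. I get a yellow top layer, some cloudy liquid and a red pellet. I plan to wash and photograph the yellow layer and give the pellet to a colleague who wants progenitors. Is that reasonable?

Best answer: Yes, take the yellow layer.

Skimming becomes unreliable when adipocytes have been differentiated in culture. Mouse OP9 cells induced for six days, for instance, can end up in the pellet at every stage of differentiation, while other cultures yield floating cells. Nobody knows why they differ, so with cultured material you would inspect both fractions before parting with either.

Your cells matured in the donor and came out of the tissue that morning. An adipocyte needs to be more than about 40% lipid by volume to rise in buffer, and a mature cell almost filled by one droplet is comfortably past that. Flotation is the appropriate way to collect it.

Draw off any clear oil, transfer the creamy cell layer with a wide-bore tip, and mix it gently with warm buffer. Let the cells rise again, remove the liquid underneath and repeat the wash. Add a nuclear stain to distinguish cells from free oil drops, then measure intact cells the same way for every donor. Your colleague can have the pellet.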